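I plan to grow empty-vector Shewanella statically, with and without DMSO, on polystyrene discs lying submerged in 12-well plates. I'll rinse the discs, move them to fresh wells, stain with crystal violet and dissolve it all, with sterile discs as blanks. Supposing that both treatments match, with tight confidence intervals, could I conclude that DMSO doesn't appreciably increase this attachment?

Best answer: Dye binding to plastic is the familiar worry, but your blanks account for it. Dissolving everything also raises the question of an unchanged fraction concealing a changed one, as living cores conceal dead surfaces in viability counts of thawed cartilage spheres.

That requires both fractions to enter the measurement. In whole-well assays they do, and an air–liquid ring inflated by an empty plasmid can mask a twofold DMSO effect arising on the bottom. Your ring stays behind on the original well's wall.

So yes, for this strain under these conditions. Extract each disc in the same volume of 30% acetic acid, read at 590 nm and subtract the blanks. Report the treated-to-untreated ratio with its interval, which shows how large an increase you can exclude.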